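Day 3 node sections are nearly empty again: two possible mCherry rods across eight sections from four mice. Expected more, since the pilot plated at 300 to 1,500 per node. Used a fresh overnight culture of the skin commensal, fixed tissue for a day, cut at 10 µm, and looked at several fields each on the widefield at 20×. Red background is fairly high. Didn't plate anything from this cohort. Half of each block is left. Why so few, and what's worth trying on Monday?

Most likely you're sampling too little tissue and missing dim rods in the background. A node gives roughly 150 sections at 10 µm, so 300 to 1,500 bacteria means only about 2 to 10 per section, probably clustered. A few fields catch only some of those, and a day of fixation can weaken mCherry while raising autofluorescence. Plate counts also include bacteria on the capsule and in attached lymphatics, so the interior could be nearly empty despite your pilot. The cohort could also have carried fewer bacteria, especially if the pilot was harvested earlier, or the strain may be losing its reporter.

On Monday, first rescan your existing sections completely at 40× or 63× with short z-stacks, paying attention to the subcapsular sinus, capsule and attached tissue. Tally rods there separately from those in the lymphoid tissue. Objects that also glow in green are probably autofluorescence. Then cut 20 to 30 sections at 20 µm, spaced through each remaining half, and stain with anti-mCherry or anti-RFP and a far-red secondary. Use a confocal if you can, and include an undosed node and a smear of culture fixed the same way.

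If the smear is dim, suspect fixation or expression. If it stains well but the nodes stay empty, try 16S FISH or an antibody against the organism, since neither depends on the reporter. Rods only at the margins would mean drainage to the node without demonstrated entry at day 3.

Next time, leave the surrounding tissue on, fix for about four hours in 4% paraformaldehyde at 4°C, and plate nodes from a few cohort mates, checking that the colonies are still red.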